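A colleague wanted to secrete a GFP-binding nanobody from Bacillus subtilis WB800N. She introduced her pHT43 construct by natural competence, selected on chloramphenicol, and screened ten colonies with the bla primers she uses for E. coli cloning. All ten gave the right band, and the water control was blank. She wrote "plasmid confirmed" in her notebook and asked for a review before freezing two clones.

The entry is premature, because untransformed WB800N should give that band too. Like WB800, it has pBR322-derived DNA in its chromosome: bla, the ColE1 origin, part of tetA, and cat, here disrupted by neo. Recombination with this DNA can make colonies resistant without free pHT43. She should miniprep lysozyme-treated candidates and the parent, then compare uncut and digested DNA with her original construct. Only clones with free plasmid and the full fragment pattern, both missing from the parent, should be frozen. Better still, she could transform the remnant-free strain KO7.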